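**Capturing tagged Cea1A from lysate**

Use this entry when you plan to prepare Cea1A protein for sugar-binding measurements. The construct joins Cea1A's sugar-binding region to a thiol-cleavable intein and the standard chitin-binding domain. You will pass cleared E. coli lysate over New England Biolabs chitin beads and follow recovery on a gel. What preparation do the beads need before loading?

Recovery from this column arises when the chitin-binding-domain tag holds the fusion on the resin while other proteins wash away. Cea1A is simply the cargo.

These beads do need partial chitinase digestion for brief adhesion assays with Cea1A-displaying baker's yeast, which otherwise fail to attach specifically. Here the standard tag does the binding, and untreated beads are made for exactly that purpose.

1. Equilibrate the beads as supplied with ten bed volumes of column buffer, to remove the storage solution.
2. Load the cleared lysate slowly, so that the tag has time to bind.
3. Wash with about twenty bed volumes of column buffer, to clear host proteins.
4. Flush with cleavage buffer containing 50 mM DTT and leave the column overnight, so that the intein releases its cargo.
5. Elute with column buffer and run the usual gel, to locate the protein-containing fractions.
6. Pool those fractions and dialyze them into assay buffer, to remove the DTT before use.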